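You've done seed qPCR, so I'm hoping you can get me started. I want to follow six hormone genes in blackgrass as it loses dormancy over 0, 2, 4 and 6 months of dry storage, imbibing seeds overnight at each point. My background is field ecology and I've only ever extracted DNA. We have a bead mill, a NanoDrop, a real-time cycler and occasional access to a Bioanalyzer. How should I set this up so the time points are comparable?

I'd freeze seeds at each time point and extract everything together at the end, in randomised batches. Split one lot into four replicates, ideally from separate groups of mother plants, and store at 20 to 25 °C over saturated potassium carbonate (43% humidity), since moisture affects afterripening. Sample month zero promptly.

Each time, imbibe about 50 mg per replicate for exactly 16 hours at 15 °C, keeping water volume, lighting and clock time fixed. Blot, freeze in liquid nitrogen and store at minus 80 °C. Alongside, germinate 50 seeds per replicate for three weeks, then check the remainder, because blackgrass has many empty seeds.

Practise on spare seed now, using RNase-free plastics. Mill it frozen and use CTAB extraction with lithium chloride precipitation, as starch defeats many standard kits. Sigma's Spectrum plant kit is an easier alternative. Treat with DNase, aim for both NanoDrop ratios near 2, and check a few samples per time point on the Bioanalyzer. Its RNA integrity number (RIN) may fall with storage, even in seed that germinates well. If month zero is intact and replicates agree, a modest drop probably reflects storage, so re-extracting is unlikely to help.

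Reverse transcribe 500 ng of each in one batch. Include random primers and keep amplicons around 70 to 150 bases, so RNA damage is less likely to mimic an expression trend. Test four or five reference genes and keep the two or three steadiest. Use primers with 90 to 110% efficiency and single melt peaks. All 16 samples fit in triplicate on one plate per gene, with room for controls lacking template or reverse transcriptase.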